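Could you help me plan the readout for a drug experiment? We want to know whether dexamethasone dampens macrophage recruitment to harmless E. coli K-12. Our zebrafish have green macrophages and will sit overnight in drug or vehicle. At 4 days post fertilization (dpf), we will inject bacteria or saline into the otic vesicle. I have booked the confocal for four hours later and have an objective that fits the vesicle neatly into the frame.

Widen your field so that you can count macrophages around the vesicle as well as within it. At 4 dpf, recruited cells can remain in the adjacent tissue. A tight frame could make both groups look unresponsive and hide a drug effect.

That expectation comes from qualitative imaging with Mycobacterium marinum, so check it for E. coli. Film a few vehicle-treated larvae between one and five hours after injection and watch where the cells settle.

If they collect outside, plot their density against distance from the wall in bacteria-injected and saline-injected vehicle controls. Put your outer boundary where the profiles join, and lock it before scoring treated fish.

Keep separate tallies for the cavity and the outer zone, and analyse their sum. Within each treatment, subtract the saline mean from the bacterial mean to allow for resident cells and the needle injury. Compare drug with vehicle, and check that shifting the boundary slightly leaves your answer intact.

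If you need the tight frame, move injections to 3 dpf and confirm entry with your bacteria.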